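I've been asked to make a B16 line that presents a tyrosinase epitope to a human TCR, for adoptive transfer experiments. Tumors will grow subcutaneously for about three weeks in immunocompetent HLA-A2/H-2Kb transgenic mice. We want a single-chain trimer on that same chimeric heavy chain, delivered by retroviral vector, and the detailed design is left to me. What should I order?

Rejection of the human HLA domains comes to mind first, but these hosts carry them as self.

What makes me hesitate is the temptation to copy a stock design onto a part-human, part-mouse scaffold. Choices that are each sensible elsewhere have no guarantee of working together. I would naturally pick mouse β2m to suit the cell, and Y84A or a disulfide trap to suit the linker. If that left the tumors invisible, I'd write off an effective therapy.

Both of those combinations can, in fact, give no stimulation whatever on this chimera, even with a proven receptor. I couldn't have deduced that, and the mechanism isn't known. The limited evidence favors human β2m with native Y84 and H74L, without showing which is needed.

My order will run from the human β2m leader straight into the epitope, then 15 glycine-serine residues without cysteine, mature human β2m, 20 more glycine-serine residues, and the membrane-anchored heavy chain with Y84 and H74L in mature numbering. I'll get an irrelevant-epitope twin and check for specific killing and cytokine release. Human β2m needn't cause rejection, but I'll compare growth with parental B16 before treating any mice.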